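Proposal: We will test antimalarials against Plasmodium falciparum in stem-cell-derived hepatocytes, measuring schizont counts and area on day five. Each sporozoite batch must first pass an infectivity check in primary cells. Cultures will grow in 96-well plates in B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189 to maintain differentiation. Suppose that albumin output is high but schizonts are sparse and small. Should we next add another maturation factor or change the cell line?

Review: Poor sporozoites would ordinarily be blamed first, but your infectivity check screens those out. Both of your proposed moves leave something else unexamined, namely a bundle of treatments adopted whole because it benefits the host. The effects of such treatments need not add up, and a marker of host quality cannot say what their sum does to an organism living inside.

Your bundle is the five compounds, and your marker is albumin. In primary human hepatocytes cultured for a week, this cocktail preserves differentiation yet offers P. falciparum nothing over B27 medium, and probably lowers both schizont number and size. Three of its components are nevertheless helpful on their own. The cause is unresolved, and stem-cell derivatives may behave differently. If they behave alike, you could discard a usable line, or add a sixth compound to a medium that is itself the trouble.

Take the medium apart first, and let parasite measurements decide what goes back in, because neither albumin nor an ingredient's solo performance forecasts the mixture's. Using one cell preparation and one sporozoite batch, compare B27 base, the full cocktail, and base with just one of IWP2 at 0.5 µM, SB431542 at 10 µM or DAPT at 5 µM. Refresh daily and resume after inoculation. Score counts and area separately on days five and seven, and count host nuclei to exclude cell loss. If the cocktail is holding you back, a simpler medium should outperform it. Accept a combination afterwards only if it surpasses both the base and its strongest component.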